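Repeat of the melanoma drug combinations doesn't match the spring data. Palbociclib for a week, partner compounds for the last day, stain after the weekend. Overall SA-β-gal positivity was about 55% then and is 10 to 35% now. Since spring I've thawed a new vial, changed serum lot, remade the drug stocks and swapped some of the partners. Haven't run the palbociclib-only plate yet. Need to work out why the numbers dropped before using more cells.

My best bet is that cells are escaping arrest over the weekend, assuming palbociclib comes off with the partners. Its arrest is often reversible, so slightly weaker induction could now mean much more regrowth. I can't blame the partners without palbociclib alone.

Before using cells, compare only the combinations shared with spring and check the old images and washout times. Patches of small, pale cells would suggest regrowth, while large, pale cells would point to staining.

Then run one small plate of vehicle and palbociclib alone (spring dose, typically 1 µM), staining at day 7 and after the weekend, with and without washout, and with EdU in parallel wells.

- If positivity falls only after washout, it's escape. Keep palbociclib on throughout, or extend induction to 10 to 14 days if you need durable arrest.
- If EdU stays high on drug, suspect the stock first, checking the salt form, solvent and precipitation, then compare the old vial and serum if available and test for mycoplasma.
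- If cells are arrested but pale, remake the stain at pH 6.0 and incubate without CO2.
- If palbociclib alone holds near 55%, the partners or their new stocks are the likely cause, and cell counts will show whether they're killing cells. If a new partner is bafilomycin A1, judge those wells by EdU and cell size, since it can suppress this lysosomal stain for a week after washout. Other lysosomal inhibitors might do the same.

Give every future plate its own palbociclib-only wells.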